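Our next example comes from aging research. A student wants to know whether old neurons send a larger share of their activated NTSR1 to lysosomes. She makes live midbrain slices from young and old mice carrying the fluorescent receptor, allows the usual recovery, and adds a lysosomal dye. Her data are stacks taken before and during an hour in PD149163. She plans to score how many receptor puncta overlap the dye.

When did those receptors enter the cell? She assumes her agonist sent them in, but peptide released by slicing may have done so hours earlier. Those older puncta would muddle her sorting measurement.

She should let fresh slices recover in the reversible antagonist SR48692, at one micromolar, and leave them there until imaging. Next comes a baseline in drug-free ACSF, followed by ten micromolar PD149163. You might worry about carryover, but that much agonist still drives internalization. Residual antagonist could shift the timing, though, and the advantage remains unquantified, so she should also pilot slices without pretreatment at each age.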